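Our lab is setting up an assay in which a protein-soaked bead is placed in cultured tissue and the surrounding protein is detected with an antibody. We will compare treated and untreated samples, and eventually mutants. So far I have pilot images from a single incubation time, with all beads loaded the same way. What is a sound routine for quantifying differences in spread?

Treat the bead as something to measure. Tissue can alter how much protein its source retains, so a weak endpoint gradient may conceal strong early spread.

1. Fix all groups in parallel at several times. Try one, two and four hours, then adjust, since that timing rests on one ligand in one tissue.
2. Quantify a thin strip just within every bead's boundary, using a shared exposure that avoids saturation.
3. Quantify tissue in 10 µm rings to about 200 µm. Remove blank-bead background from both readings and use one reference for scaling.
4. Calculate profile areas, and choose between exponential and power-law fits by their residuals.
5. Analyse bead signal first, by two-way ANOVA for group and time with confidence intervals.
6. Attribute area and slope differences to tissue where sources match. Otherwise report depletion and move to earlier, matched samples. Normalising to the final bead value overlooks what it delivered before.

If your pilot beads already differ, those images alone cannot distinguish source effects from tissue effects.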